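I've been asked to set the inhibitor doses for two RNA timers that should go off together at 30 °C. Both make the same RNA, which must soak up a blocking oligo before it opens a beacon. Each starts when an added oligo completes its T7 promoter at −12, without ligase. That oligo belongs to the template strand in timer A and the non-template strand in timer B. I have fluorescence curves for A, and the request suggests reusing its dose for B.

I can't reuse that calibration. A's template nick should transcribe nearly like an intact promoter, but B's non-template nick could roughly double its response time. I'll rebuild B like A, with a continuous non-template strand and an activator that completes the template strand.

If B must stay, it needs less inhibitor. Assuming steady transcription and fast one-to-one binding, free inhibitor = RNA production rate × (desired half-response time − lag) − half the beacon concentration. Twofold rests on limited evidence, so I'll measure B's own rate and lag before committing to a dose.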